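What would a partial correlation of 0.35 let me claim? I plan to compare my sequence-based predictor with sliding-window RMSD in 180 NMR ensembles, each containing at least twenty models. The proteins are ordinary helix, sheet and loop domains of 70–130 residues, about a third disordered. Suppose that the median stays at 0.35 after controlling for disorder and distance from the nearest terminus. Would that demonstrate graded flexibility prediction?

Best answer. Ask what the crudest method capable of that result would be. Your data still contain subgroups that can be guessed from the input and that differ in the outcome. Whenever this is so, guessing membership generates a correlation, even with no ability to order the members.

Your controls deal with disordered stretches and frayed ends. They leave the difference between an ordered loop and the helix beside it, and the loop usually varies more. You could claim an association beyond disorder and position, but calling it graded prediction might credit a loop finder with skill it lacks.

The stronger claim requires beating a three-level secondary structure rule, and respected disorder and B-factor predictors can fall short of that. Run PSIPRED and set coil to 3, strand to 2 and helix to 1. Don't use the deposited assignments, which your predictor never sees. Get each method's Spearman correlation for every protein, averaging ranks for the many ties, then report the median paired difference and its Wilcoxon signed-rank test. Add secondary structure to your partial correlation too.

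Give readers a realistic top of the scale by running CABSflex on one model from each ensemble. It should land near 0.7, so report what fraction of proteins each method brings to 0.6 and to 0.7.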